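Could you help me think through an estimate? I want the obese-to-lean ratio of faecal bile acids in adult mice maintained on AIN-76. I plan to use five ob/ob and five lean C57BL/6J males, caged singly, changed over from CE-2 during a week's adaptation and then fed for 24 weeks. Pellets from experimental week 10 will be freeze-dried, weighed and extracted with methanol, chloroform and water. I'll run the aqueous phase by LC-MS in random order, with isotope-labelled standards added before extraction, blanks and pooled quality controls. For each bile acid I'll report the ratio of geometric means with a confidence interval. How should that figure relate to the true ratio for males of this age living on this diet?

Your figure should be a sound estimate of the true ratio for each bile acid, per gram of dry faeces, with sampling error but no expected bias of consequence in either direction.

Could the mice still be adjusting to the change from CE-2? That would require the transition to last about eleven weeks, counting adaptation. Gut contents clear within a day or so, the bile acid pool turns over in days, and the microbiota that modify it largely settle within days to a few weeks. Both groups also switch together, so week 10 should represent established AIN-76 feeding.

Freeze-drying removes differences in water content, the labelled standards correct for extraction losses and ion suppression, and random run order keeps instrument drift from tracking genotype. Single caging makes each mouse an independent replicate.

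Calculate the difference in mean log concentration with a Welch 95% interval, then back-transform both. With five mice per group, the more variable bile acids will have wide intervals, but your estimate should be centred on the right value.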